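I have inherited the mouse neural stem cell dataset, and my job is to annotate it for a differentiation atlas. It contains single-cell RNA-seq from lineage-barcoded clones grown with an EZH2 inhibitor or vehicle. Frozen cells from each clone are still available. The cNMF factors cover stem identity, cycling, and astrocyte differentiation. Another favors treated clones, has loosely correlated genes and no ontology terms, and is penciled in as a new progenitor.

Calling these cells a progenitor type implies that they resemble each other, and I have not checked that. If inhibition releases different silenced genes in different cells, NMF could bundle them anyway. Throwing the factor out would then lose a real effect.

I will start with its 20 leading genes and the highest 5% of cells that use it, and compute median correlation between cells. Next I will see whether median usage ranks clones by their spread, measured as median distance from their centroid in 30 PCs. Clones under 20 cells stay out.

My yardstick will be 30 same-rank fits after scrambling each gene separately across cells. I am looking for less similarity than those factors show and a stronger link to the observed spread. Both must persist at equal depth and among treated clones. The frozen cells could supply single-cell ATAC entropy as independent support.

This interpretation comes from one regulator in pancreatic cancer lines and may not transfer. I will enter "variability axis" only if my checks agree, and I will not require identical genes in a second culture.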